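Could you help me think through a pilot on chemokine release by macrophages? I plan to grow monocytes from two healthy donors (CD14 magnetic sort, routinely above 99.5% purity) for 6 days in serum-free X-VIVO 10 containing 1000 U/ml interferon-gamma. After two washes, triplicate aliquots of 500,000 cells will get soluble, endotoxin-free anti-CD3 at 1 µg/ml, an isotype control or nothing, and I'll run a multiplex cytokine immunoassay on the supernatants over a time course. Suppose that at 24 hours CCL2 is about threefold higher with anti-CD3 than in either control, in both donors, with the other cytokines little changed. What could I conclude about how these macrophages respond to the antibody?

Since CD3 is classically a T cell molecule, the first thing to weigh is whether carried-over T cells could be driving this. At your purity, each aliquot would hold at most about 2,500 contaminating cells if the proportion stayed constant. Only some would be T cells, and six days without added T cell growth factors, followed by washing, should not expand them. They would make very little CCL2 themselves, so they would have to stimulate the macrophages.

That is possible, because macrophage Fc receptors can present soluble anti-CD3 efficiently. However, enough activation to triple the output of half a million macrophages should usually leave other traces, such as IL-2, interferon-gamma, TNF or GM-CSF, somewhere in the time course. Provided your panel covers these, an isolated CCL2 rise makes T cells the less likely explanation, although local contact signals aren't strictly excluded.

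The antibody could also act through its Fc region, since interferon-gamma raises Fc-gamma receptor I and your medium has no serum IgG to compete. But a control of the same subclass and concentration engages that receptor too, and yours behaves like untreated cells. The anti-CD3 would need to be appreciably more aggregated than the control, and strong Fc receptor cross-linking would probably raise TNF or IL-8 as well.

You could reasonably conclude that anti-CD3 selectively raises CCL2 release about threefold in these interferon-gamma-treated cultures from both donors, most likely by acting on the macrophages themselves. The pilot would not identify the molecule bound or establish a functional CD3 complex on them. To make that further claim, show CD3 and intracellular CCL2 in individual macrophages, and check that the response survives T cell depletion and is reproduced by a second clone or F(ab′)2 fragments.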